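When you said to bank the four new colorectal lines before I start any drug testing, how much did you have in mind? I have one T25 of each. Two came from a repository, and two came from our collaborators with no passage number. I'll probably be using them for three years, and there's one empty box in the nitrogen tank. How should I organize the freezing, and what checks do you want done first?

Aim for five master and twelve working vials per line, at 1 to 2 million cells each. Those 68 fit in your box.

- Quarantine the lines, handling the collaborators' separately, and test for mycoplasma before banking. Freeze two insurance vials each early.
- Send all four for STR profiling. Ask the collaborators for their history, and count passages from receipt.
- Freeze masters from healthy, growing cultures in medium with 10% DMSO, at 1°C per minute, moving them to nitrogen the next day. Expand further for working vials.
- Test thaw one vial per bank for recovery and mycoplasma.

Start drug testing once those pass. Thaw a fresh working vial every two to three months, replenish from a master, and keep one master per line in someone else's tank.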